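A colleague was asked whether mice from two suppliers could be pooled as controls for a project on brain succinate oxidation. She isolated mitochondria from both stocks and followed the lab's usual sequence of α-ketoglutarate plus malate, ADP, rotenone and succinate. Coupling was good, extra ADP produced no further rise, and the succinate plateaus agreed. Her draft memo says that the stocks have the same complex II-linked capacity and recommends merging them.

Approving this memo could merge two different stocks whose rates agree only because both were inhibited. Good coupling and saturating ADP do not exclude that possibility.

The weak point is the starting substrate. Rotenone restricts oxaloacetate production from malate, but leaves this reaction running:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Added α-ketoglutarate favours oxaloacetate, which inhibits complex II. In brain, the succinate rate may reach only about three fifths of its value with glutamate, or less, concealing a difference on the order of 20%. That explanation is likely but unproven, and the size may vary with the protocol.

Above all, she should remeasure both stocks starting from 10 mM glutamate and 2 mM malate, without α-ketoglutarate. Adding 2 mM ADP and 10 mM pyruvate gives the complex I-linked rate. About 1.5 µM rotenone followed by 10 mM succinate gives the plateau to compare, once titration shows that those doses are enough. Atractyloside then gives the non-phosphorylating rate.

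A separate aliquot of every preparation should go through the usual sequence. From the paired succinate rates she can calculate suppression, 1 − (rate with α-ketoglutarate / rate with glutamate), and see whether the stocks agree under both conditions. A blanket correction would be unsafe because each stock could respond differently. She should confirm the outcome in a glutamate run with succinate added before rotenone.

She needs absolute rates alongside respiratory control ratios, since a proportional fall leaves a ratio intact. A selective succinate deficit would spare complex I-linked and complex IV respiration and increase the complex I-linked to complex II-linked ratio. Blaming the enzyme itself would take a direct assay.

Pooling is reasonable if the glutamate rates agree within a margin chosen beforehand. Until then, the memo should describe succinate-supported respiration in the presence of α-ketoglutarate, malate and rotenone, and say that inhibition may have hidden a difference.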